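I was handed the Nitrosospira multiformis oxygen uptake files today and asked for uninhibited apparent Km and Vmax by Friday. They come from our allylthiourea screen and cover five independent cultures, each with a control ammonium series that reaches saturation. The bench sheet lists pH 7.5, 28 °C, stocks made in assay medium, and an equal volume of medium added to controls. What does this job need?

Screen controls receive whatever carries the inhibitor, often DMSO. At 0.1%, that solvent can cut both apparent constants by about 10% to a third without slowing growth, seemingly more in this species than in Nitrosomonas europaea. Reports are mixed, so I would check any DMSO controls against solvent-free curves before reusing them.

Our stocks were made in medium, though, so these controls are already solvent-free. I'll fit v = Vmax × S/(Km + S) to each culture's rates and send the means with 95% confidence intervals, labeling Km as total ammonium.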